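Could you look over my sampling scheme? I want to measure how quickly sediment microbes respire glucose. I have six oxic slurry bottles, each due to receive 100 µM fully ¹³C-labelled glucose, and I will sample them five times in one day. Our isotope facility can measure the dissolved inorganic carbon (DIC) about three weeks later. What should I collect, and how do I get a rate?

Most people add mercuric chloride and treat each vial as stopped, but cells sometimes survive heavy doses and turn leftover glucose into ¹³CO₂ while the vial waits.

Your best protection is to split every withdrawal, starting at zero. Take 5 ml, replacing it with filtered air. Freeze 2 ml at once at −20 °C without poison, and seal 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride, following hazardous-waste rules.

Have the frozen glucose measured by GC-MS, and the vials acidified for CO₂ isotope analysis. Multiply DIC by the ¹³C atom fraction above natural abundance. That excess cannot legitimately be more than six times the fall in labelled glucose. Drop and report any vial that overshoots beyond the combined measurement error.

Fit the remainder against time, correct for withdrawals, headspace and dilution, and divide by the glucose pool's labelled fraction.

Small failures can slip through, and no dose is known to work everywhere. Beforehand, spike fixed slurry water with label and see whether its excess ¹³C grows over three weeks.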